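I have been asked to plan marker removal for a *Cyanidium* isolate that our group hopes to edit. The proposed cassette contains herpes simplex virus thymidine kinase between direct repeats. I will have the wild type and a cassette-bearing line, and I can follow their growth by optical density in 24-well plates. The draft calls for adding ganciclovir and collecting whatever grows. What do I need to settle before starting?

I could mistake continued growth for marker loss. Ganciclovir barely slows *Cyanidiococcus yangmingshanensis* Ha1 carrying the kinase fusion CAT–HSVtk, and if my *Cyanidium* responds similarly, I would collect carriers. I'll first grow both lines for seven days under my intended selection conditions, with no drug, a ganciclovir series up to 2 mg/mL, and a separate 5-fluoro-2′-deoxyuridine series including 10 and 20 µg/mL. If ganciclovir kills only carriers, I'll keep it. If neither drug does, I'll check kinase sequence and expression and widen the doses. If only fluorodeoxyuridine does, I'll use that dose for three weeks and confirm clones by PCR.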